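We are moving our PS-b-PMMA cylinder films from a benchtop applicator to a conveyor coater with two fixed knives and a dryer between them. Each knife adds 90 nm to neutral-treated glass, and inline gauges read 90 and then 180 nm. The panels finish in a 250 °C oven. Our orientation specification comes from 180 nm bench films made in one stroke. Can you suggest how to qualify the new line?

Base your forecast on a 90 nm film. Your gauges suggest that the first layer survives the second knife, so each may order before they merge, leaving a lasting orientation unlike your bench film's. Anneal a panel coated by one knife alone. If its cylinders stand, tentatively expect two layers to register into continuous columns. If they lie flat, expect horizontal order. This mechanism is inferred, so compare cross-sections of two-knife panels and 180 nm single coats, quenched early and after the full bake, before carrying over the specification.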